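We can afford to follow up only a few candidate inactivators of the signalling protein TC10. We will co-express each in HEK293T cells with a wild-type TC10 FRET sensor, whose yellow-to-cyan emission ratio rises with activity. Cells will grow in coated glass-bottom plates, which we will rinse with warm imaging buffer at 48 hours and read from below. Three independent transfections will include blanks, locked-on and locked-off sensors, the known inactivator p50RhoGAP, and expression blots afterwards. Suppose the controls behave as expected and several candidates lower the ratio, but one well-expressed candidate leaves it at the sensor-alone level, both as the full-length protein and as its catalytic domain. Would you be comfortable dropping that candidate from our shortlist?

An unchanged ratio is informative only if the sensor had room to fall. An inactivator accelerates GTP hydrolysis, so it would be invisible if wild-type TC10 were already almost entirely GDP-bound in these cells. In your scenario, however, p50RhoGAP and several candidates lower the ratio. There is therefore an active pool available to be switched off, and your plate readings can resolve the change. The locked sensors confirm its direction and scale.

The candidate could also be present but inactive. Many GTPase-activating proteins are restrained by their own regulatory regions or directed to compartments away from the sensor, which would make a full-length negative alone weak evidence. Your catalytic domain construct removes most of that regulation, and an overexpressed soluble domain can reach TC10 on the cytoplasmic face of membranes. With good expression on the blots, both forms would have to fail for some further reason, such as a missing partner or modification. That is possible, but nothing here points to it.

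Could the readout conceal a real decrease? Rho-family regulators can round cells up, and HEK293T cells detach easily, so rinsing might remove some strong expressers. Coated glass and warm buffer limit that loss, while a ratio largely cancels differences in cell number. Rinsing also removes fluorescent medium, and the blanks account for the remaining background. To mislead you, an artefact would have to erase the response to both constructs across three transfections while sparing the responses to the other inactivators, which seems unlikely.

Yes, I would be comfortable dropping it. The result does not prove that the protein never acts on TC10 in any cell type, but you are deciding where to spend limited follow-up effort, and you have several candidates that work under the same conditions in which this one does nothing. I am fairly confident that they are the better investment, so go ahead with the screen and shortlist as planned.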